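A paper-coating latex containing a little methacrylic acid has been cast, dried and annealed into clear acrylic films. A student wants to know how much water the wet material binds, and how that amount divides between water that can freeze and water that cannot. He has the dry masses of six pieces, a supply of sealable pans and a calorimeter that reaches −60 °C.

Freezing releases heat in proportion to mass, so each exotherm represents a water mass Q/ΔH. Free water freezes near −20 °C, whereas water confined in the film freezes around −40 to −50 °C, sometimes in two parts. Conservation of mass gives:

Total bound = wet mass − dry mass − Q(free)/ΔH.

Nonfreezing = total bound − Q(cold)/ΔH.

These equations describe where the water sits during the scan. If it was only just added to the pan, much of what the film could absorb remains outside, even after cycling. Q(free) is then too large, Q(cold) may vanish, and total bound water can be low by as much as half.

It follows that hydration must come first. He should keep the pieces under excess deionized water for a week before sealing them. Formulations differ and few have been checked, so he should follow uptake by daily weighing and report the duration.

He then heats, cools and heats across ±60 °C at 5 °C/min and measures the next cooling, because melting merges the peaks. Finally, he divides by dry mass and states ΔH, since the customary 334 J/g overstates total bound water.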